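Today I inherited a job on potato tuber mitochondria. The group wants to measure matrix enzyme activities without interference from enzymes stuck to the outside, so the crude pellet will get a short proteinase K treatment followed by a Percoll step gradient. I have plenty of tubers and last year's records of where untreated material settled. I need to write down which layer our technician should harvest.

A band's position reflects the density of the mitochondria together with everything attached to them. Last year's position may thus owe something to light membranes from other organelles, and cutting those loose could let the mitochondria sink. That is the likely, though untested, reason why intact Acanthamoeba mitochondria drop from 25%/35% to 35%/50% Percoll after proteinase K. I cannot copy the old instruction merely because digestion removes so little mass.

I also cannot assume that potato behaves like one amoeba strain, so I will split the first batch. Half stays untreated. Half gets 10 minutes of digestion at room temperature, followed by chilling, 0.5 mM PMSF and a wash. Both go onto matching isotonic gradients with a 50% cushion under our lighter steps.

Our technician should harvest the customary interface and the one below it separately from both tubes. I will measure mitochondrial and contaminant markers in all four fractions and test whether intermembrane-space proteins remain protected. If the mitochondria have moved down and are sealed, we use the lower band. If they have stayed put, the old instruction stands.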